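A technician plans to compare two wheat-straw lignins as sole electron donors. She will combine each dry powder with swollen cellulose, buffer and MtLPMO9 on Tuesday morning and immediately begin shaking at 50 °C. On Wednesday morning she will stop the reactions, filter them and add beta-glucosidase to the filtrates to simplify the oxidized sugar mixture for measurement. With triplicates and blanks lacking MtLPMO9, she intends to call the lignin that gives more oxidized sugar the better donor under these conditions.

**1. When can a warm day before enzyme addition make a lignin look worse than it is?**

This happens when wheat-straw lignin, serving as the only donor, spends 24 hours at 50 °C with swollen cellulose before MtLPMO9 is added. Less oxidized sugar forms even though nothing is removed. Results differ among laboratories, so anyone planning such a wait should check it against adding unsoaked lignin and enzyme together.

**2. Does Wednesday's enzyme addition put her in that position?**

No, because MtLPMO9 is present from Tuesday morning, when the lignin is first wetted. The day in the shaker is the oxidation reaction itself. Wednesday's enzyme is a hydrolase that works on products already released, and it needs no electrons from lignin. Whether an advance hold alters lignin or makes cellulose less accessible, her schedule contains no such hold.

**3. How should she proceed?**

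She should run the plan unchanged, subtract each lignin's blank and compare the means. If the gap exceeds the replicate scatter, she should report the higher-yielding lignin as the better donor in this assay.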